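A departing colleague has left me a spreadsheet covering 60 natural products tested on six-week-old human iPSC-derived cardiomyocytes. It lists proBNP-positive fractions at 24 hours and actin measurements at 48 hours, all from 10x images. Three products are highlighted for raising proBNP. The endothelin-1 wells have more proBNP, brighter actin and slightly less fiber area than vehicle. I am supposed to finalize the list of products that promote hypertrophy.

The endothelin-1 pattern does not worry me, since responding human cells can show brighter fibers over a smaller detected area. My concern is the 57 unhighlighted rows. Neither stain dependably reveals a two- to fivefold increase in natriuretic peptide transcripts, and rechecking three hits would tell me nothing about the rest.

So all 60 go back onto cells for NPPA and NPPB qPCR, after a serum-free day at tolerated doses. Beside vehicle and endothelin-1, I want 10 nM bryostatin-1 to show that a milder response registers. I will subtract the average of two reference Cq values from each target, then compute 2^−(ΔCq treated − ΔCq vehicle), aiming for one averaged value from each of five differentiations.

Vehicle variability will fix the cutoff. With both agonists responding, I can label a product inactive once its upper confidence limits for both genes are below that cutoff. Doubtful cases need retesting.

How widely this imaging weakness applies across cell lines is uncertain. Staining bryostatin-1 wells in parallel will show whether ours shares it.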